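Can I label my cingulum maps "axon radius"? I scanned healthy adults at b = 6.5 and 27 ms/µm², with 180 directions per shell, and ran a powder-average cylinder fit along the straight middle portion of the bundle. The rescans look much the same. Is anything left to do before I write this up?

Yes, calculate a second radius, because bias repeats too. Your shells provide spherical mean (SM) and spherical variance (SV), the normalized harmonic norms at orders zero and two. Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for both y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Get κ = 7γ²G²δ/(48D₀) from your gradient settings, trying D₀ ≈ 2.5 and D∥ = 2.0–2.6 µm²/ms.

A single axonal compartment requires matching answers. If segment averages differ systematically beyond simulated noise, label both "effective MR radius." Don't simply prefer SV: it loses somas, but glial branches can still enlarge both, usually SM more.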